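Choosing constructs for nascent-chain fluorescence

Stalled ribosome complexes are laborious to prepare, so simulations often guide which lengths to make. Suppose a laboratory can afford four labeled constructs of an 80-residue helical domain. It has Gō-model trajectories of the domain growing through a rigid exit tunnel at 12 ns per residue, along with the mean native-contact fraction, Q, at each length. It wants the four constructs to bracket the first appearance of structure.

Reading lengths directly from this curve risks choosing constructs that are too short. Growth that outstrips outward diffusion can raise Q prematurely, probably through congestion that a stalled chain would have time to relieve.

Before ordering DNA, regenerate the curve at 120 ns per residue, estimating errors from 30 to 50 independent trajectories per rate. Keep lengthening the interval tenfold until successive curves coincide, then bracket the rise that remains. If none remains, folding may await release. The congestion explanation has had little testing, but pausing a fast simulation will show whether its early contacts persist.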